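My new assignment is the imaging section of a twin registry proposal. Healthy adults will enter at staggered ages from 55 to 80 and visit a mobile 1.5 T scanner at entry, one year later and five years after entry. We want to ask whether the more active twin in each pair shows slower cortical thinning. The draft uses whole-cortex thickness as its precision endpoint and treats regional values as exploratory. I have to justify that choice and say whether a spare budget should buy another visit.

I cannot justify the endpoint just by saying that averages are quiet. Comparing twins still requires measuring individual change, and averaging over the cortex reduces genuine variation in slopes roughly as much as it reduces error. I should expect the mean to perform like a typical region or a little better, then work out the figures for our design.

First, I will put all reference images through the longitudinal pipeline we intend to use. Processing visits independently would sacrifice a good deal of reliability.

Second, I need each measure's slope variance, S. I will find comparable cohorts with at least four scans across more than four years, remove curved age trends and sex and scanner effects, fit personal slopes in percent per year, and take their variance. Residual noise may inflate it by about a tenth, while selective attrition lowers it. Slopes from only a year or two would mostly reflect noise.

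Third, I need error variance, E, from scanners like ours. It is half the variance of paired percentage differences between scans days to weeks apart. Back-to-back scans share errors and would understate it.

Fourth, I will compute S/(S + E/T), assuming straight-line change and independent visit errors. T is the sum of squared distances from the mean scan time. Years 0, 1 and 5 have a mean of 2, giving T = 14. All measures share that T, so their order depends only on S/E.

Fifth, I will exchange the cohorts supplying S and E, because exact ranks are unstable across datasets and I have little evidence about this mobile unit. Once our three visits are complete, I can compare E/14 with the average squared standard error of the individual slopes.

As for the budget, adding a visit at year two leaves T at 14, whereas moving the last visit to year eight raises it to 38. I will argue for the extension.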